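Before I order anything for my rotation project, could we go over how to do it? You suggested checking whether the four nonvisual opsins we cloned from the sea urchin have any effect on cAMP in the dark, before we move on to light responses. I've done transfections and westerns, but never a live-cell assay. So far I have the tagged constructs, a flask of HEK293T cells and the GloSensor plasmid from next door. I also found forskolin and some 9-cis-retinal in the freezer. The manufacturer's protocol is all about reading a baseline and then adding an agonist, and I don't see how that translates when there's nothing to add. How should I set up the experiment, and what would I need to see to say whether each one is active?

With no agonist, receptor DNA is your dose and the baseline is your measurement. Compare each opsin with empty vector, then add forskolin to reveal any inhibition of cAMP production.

You'll need D-luciferin, CO2-independent medium, white tissue-culture 96-well plates, empty vector, pertussis toxin and a dim red lamp. Try to borrow Gs and Gi controls, such as the β2-adrenergic and D2 receptors, with isoprenaline and quinpirole.

1. Seed about 20,000 cells per well, ideally on poly-D-lysine.
2. The next day, transfect triplicates with 50 ng GloSensor and 0, 5, 15 or 50 ng opsin, made up to 100 ng with vector.
3. That evening, give one set 5 µM 9-cis-retinal and a matching set solvent, including vector wells. Empty and retinal-bound opsins can behave differently. From here, use foil and minimal red light.
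4. The next day, change to CO2-independent medium with 2 mM luciferin, maintaining retinal or solvent. Leave for two hours in the dark at room temperature.
5. Read the baseline for 15 minutes at 0.5 to 1 second per well.
6. Add agonists to the controls and read for 10 minutes, then add 1 µM forskolin throughout and read for 30 more.

A baseline that rises with opsin DNA suggests Gs. A forskolin response that falls suggests Gi, provided overnight pertussis toxin (100 ng/mL) restores it, since extra receptor DNA can also just reduce sensor expression. Look for the same trend in three independent transfections. Normalise to vector wells, because dividing each well by its own baseline would erase the effect you want.

If retinal suppresses activity, it is probably acting as an inverse agonist. If it increases activity, exclude stray light first. For a flat result, check surface expression by staining for the tag. An expressed opsin may simply be quiet in the dark or signal through Gq, so still take it on to the light experiments. Less likely, it activates both Gs and Gi and their effects cancel. Before calling it inactive, check whether pertussis toxin lifts it above toxin-treated vector, and whether a higher forskolin dose, short of saturating the sensor, reveals inhibition.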